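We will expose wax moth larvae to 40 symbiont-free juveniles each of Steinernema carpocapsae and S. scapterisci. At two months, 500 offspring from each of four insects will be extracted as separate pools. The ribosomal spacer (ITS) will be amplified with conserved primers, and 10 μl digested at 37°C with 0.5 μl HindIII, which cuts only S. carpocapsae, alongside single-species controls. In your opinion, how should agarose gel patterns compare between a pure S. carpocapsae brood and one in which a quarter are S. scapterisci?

Conserved primers amplify the ITS from both species, and HindIII then distinguishes the products by cutting only the S. carpocapsae sequence. Any S. scapterisci product stays at full length, where it separates from the smaller fragments on agarose.

Could a minority species disappear in a pooled reaction? A quarter of 500 juveniles is 125 animals, each carrying many ribosomal repeats, so template is plentiful. A band holding a few percent of a good PCR product is normally visible, and pushing a 25% share below that would take roughly a tenfold disadvantage in copy number, extraction or amplification. That is unlikely for related juveniles amplified with conserved primers. Any heteroduplexes formed between the two products would tend to resist cutting and strengthen the uncut signal.

The pure brood should therefore show only the digestion fragments, matching the fully digested S. carpocapsae control. The mixed brood should show those same fragments plus a clear full-length band aligned with the S. scapterisci control, carrying very roughly a quarter of the lane's DNA.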